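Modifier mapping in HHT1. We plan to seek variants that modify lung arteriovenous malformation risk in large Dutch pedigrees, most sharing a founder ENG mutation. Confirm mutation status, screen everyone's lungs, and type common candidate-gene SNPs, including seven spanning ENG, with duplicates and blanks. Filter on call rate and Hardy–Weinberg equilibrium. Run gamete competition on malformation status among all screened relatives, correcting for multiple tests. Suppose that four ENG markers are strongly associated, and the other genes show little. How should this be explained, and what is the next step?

The signal is best understood by following the founder chromosome through the analysis. It carries the ENG mutation together with a particular set of nearby SNP alleles, and recombination over so short a distance is rare. Relatives who inherit it have HHT1 and a substantial risk of lung malformations, whereas those who do not have almost none.

Mutation status is confirmed, but that information is then left behind, because all screened relatives enter the analysis by malformation status. Gamete competition asks whether an allele is preferentially transmitted to affected offspring. Virtually every affected person received the mutant chromosome, so its marker alleles will be strongly overtransmitted even if no modifier exists. With most families sharing a founder, the same alleles are favoured across pedigrees and the signals add up. This effect is easily large enough to explain the whole result. Duplicates, Hardy–Weinberg filtering and multiple-test correction cannot remove it, since the genotypes and the association are real.

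The four markers probably represent one haplotype, with the other three being less informative about it. Unlinked candidate genes get no such boost, and their weak results do not exclude modest effects.

The association should therefore be explained as linkage and linkage disequilibrium with the disease-causing mutation, and it provides no evidence by itself of an ENG modifier. The next step is to phase the markers against the mutation and compare carriers with and without malformations, allowing for kinship, age, sex and mutation type. Simply rerunning a transmission test in affected carriers is insufficient, because they all inherited the mutant haplotype by definition. At ENG, the informative test concerns the normal copy inherited from the non-carrier parent. The original signal will probably disappear, and only an association that survives this analysis would merit replication and functional work.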